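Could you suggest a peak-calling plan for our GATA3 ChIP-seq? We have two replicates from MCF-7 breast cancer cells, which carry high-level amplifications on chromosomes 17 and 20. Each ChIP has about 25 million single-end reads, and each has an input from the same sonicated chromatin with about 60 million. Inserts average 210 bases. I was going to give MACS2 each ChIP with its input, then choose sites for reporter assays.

The amplifications are what matter here. A region present in many copies yields extra reads whether or not GATA3 binds it, and your input measures that excess directly. Use the inputs as you intended.

There are experiments in which I would hesitate. MACS2 takes its local background from the control, so a sparse or patchy input can set the bar too low and admit many weak peaks. For a factor in normal tissue, that possibility warrants calling with and without the input, and sometimes adopting the no-control list. Your inputs are sequenced well beyond your ChIPs, and dropping them would discard your independent measure of copy number.

1. Align all four libraries to the same assembly, and apply the same mapping-quality and duplicate filters.

2. Call each replicate against its own input:

   `macs2 callpeak -t chip1.bam -c input1.bam -f BAM -g 2.7e9 --nomodel --extsize 210 -q 0.05 -n rep1`

   Make sure that 210 excludes the adapters. Supplying the measured length prevents a poor automatic estimate from distorting the peak count.

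3. Remove blacklisted regions from both lists. Do not mask whole amplicons, because they can contain real binding sites.

4. Keep the peaks supported by both replicates, and note which also pass at `-q 0.01`. Those are safer candidates for cloning.

5. Confirm that established GATA3 targets are present and that the GATA motif is more frequent near summits than in matched random regions.

6. Rank candidates by enrichment over input as well as significance. Raw height would favor amplified loci simply because they supply more DNA. View the ChIP and input tracks together for each finalist, and look for a distinct summit above its flanks.

Report the settings and the count from each run, and then go ahead with the reporters.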